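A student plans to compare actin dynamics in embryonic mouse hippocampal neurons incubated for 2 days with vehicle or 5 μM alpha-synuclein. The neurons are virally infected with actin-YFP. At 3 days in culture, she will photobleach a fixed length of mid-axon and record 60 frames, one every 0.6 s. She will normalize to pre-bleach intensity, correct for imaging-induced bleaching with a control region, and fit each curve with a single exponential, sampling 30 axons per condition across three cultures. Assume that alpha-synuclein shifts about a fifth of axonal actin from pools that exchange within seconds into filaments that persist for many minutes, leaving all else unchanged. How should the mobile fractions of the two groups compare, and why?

The mobile fraction is the share of bleached fluorescence that is replaced during the recording. Sixty frames at 0.6 s intervals cover about 36 s. Actin that exchanges within seconds recovers largely within that window, whereas filaments that persist for many minutes retain almost all their bleached subunits and count as immobile. Moving actin from the first group into the second therefore lowers the recovery plateau. Normalizing to pre-bleach intensity removes differences in expression, and the control region corrects for fading during imaging.

One might wonder whether a single exponential is adequate, since diffusing monomers and dynamic filaments recover at different rates. It may blend those rates into one time constant and slightly misplace the plateau. To hide this effect, however, the error would have to differ between groups by about a fifth of the total signal. The fast pools keep their kinetics and level off within the recording, so the plateau is well constrained and any fitting error should be similar in both groups. The added stable filaments recover too slowly to bend the curve appreciably.

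The alpha-synuclein axons should therefore have a lower mobile fraction, by roughly 0.2, with a correspondingly larger immobile fraction. For example, a vehicle value of 0.8 would fall to about 0.6, because more of the bleached actin is held in filaments that do not exchange during the measurement.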